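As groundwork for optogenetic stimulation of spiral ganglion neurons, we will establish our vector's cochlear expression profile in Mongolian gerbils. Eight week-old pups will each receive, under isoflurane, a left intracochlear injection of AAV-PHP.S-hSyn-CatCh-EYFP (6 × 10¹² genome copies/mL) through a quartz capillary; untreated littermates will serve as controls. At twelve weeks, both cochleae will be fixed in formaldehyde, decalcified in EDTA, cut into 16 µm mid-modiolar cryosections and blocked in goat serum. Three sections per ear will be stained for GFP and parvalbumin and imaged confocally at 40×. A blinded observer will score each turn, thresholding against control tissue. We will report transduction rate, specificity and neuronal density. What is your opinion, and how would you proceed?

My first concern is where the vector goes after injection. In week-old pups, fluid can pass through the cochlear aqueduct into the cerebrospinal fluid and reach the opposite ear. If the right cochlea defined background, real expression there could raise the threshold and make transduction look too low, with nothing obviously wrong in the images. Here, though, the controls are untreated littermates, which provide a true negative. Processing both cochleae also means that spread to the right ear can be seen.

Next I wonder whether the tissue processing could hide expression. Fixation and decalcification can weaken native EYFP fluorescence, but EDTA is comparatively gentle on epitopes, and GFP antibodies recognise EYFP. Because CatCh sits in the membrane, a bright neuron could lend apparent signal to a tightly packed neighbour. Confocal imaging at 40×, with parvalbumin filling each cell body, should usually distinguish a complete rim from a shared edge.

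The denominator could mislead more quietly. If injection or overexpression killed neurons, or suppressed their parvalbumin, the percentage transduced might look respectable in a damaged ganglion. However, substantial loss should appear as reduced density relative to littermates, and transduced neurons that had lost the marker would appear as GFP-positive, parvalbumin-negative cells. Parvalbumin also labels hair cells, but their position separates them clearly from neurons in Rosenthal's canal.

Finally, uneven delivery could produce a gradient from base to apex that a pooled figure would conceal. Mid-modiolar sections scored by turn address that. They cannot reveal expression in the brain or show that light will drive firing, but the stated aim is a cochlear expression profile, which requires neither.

That covers the neurons, but what would support the claim of specificity? A thin mid-modiolar section crosses the inner hair cell row, so three of them show only a handful of those cells per turn. You would mostly be trusting hSyn to be silent there. That sounds reasonable, and it took an experiment with the vector to suggest that it is unsafe: in gerbils injected as pups at this dose, AAV-PHP.S with hSyn can label most inner hair cells. The cause is unsettled and the evidence limited, but light could then excite the nerve through hair cells, so you need a proper count.

I would replace the cryosections with cleared sections about 220 µm thick, cut perpendicular to the modiolus to show the row beside its ganglion. I would also add calretinin as an inner hair cell marker, and report density and labelled fraction for both cell types in every turn, expecting both to be positive.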